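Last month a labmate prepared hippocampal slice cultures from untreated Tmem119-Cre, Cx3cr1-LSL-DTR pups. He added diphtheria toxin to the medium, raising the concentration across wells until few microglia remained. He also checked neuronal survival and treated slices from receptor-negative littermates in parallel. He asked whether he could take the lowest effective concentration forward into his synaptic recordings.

His approach is sound. This cross causes trouble when toxin is given to a whole animal, because lung interstitial macrophages express both drivers and die at roughly a tenth of the dose that reduces microglia. That setting calls for a body-wide tissue survey, low doses and early harvests. Here the toxin first met the tissue in a dish, so no lung or other peripheral organ could contribute. He should proceed with the lowest concentration that removes microglia while preserving neurons, and keep the treated littermate slices as recording controls.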